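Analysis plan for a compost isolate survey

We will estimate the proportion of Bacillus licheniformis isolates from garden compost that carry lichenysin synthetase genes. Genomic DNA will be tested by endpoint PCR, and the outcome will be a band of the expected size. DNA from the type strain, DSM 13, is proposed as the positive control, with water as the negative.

Most people would reach first for the type strain, and here that choice is sound. DSM 13 fails as a control when the measurement is lichenysin itself, since it shows none by MALDI-TOF. PCR requires only the target DNA, and this strain carries the cluster. We will accept runs in which its DNA yields the expected band and water yields none, and report amplifying isolates as gene carriers without inferring production. DSM 13 DNA will therefore be the positive control on every plate.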